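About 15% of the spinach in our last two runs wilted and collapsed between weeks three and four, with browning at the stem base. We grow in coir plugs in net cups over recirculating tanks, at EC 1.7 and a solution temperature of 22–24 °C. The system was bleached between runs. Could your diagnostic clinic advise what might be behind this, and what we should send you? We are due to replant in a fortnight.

The likeliest cause is Pythium root and crown rot. Spinach is very susceptible at 22–24 °C, especially if the plugs stay saturated, and Pythium can survive bleaching in pipe biofilm. Your EC is fine.

Rinse and inspect a few wilting plants. Soft brown roots whose outer layer slips off suggest Pythium. A dry, sunken stem lesion points to Rhizoctonia, while browning inside a split taproot suggests Fusarium. Those two call for fresh seed and plugs and clean trays, plus a tolerant cultivar for Fusarium.

Please send five or six whole plants with early symptoms, plugs attached, and two healthy ones bagged separately. Include 500 mL of solution, unused plugs, photographs and the cultivar name. Keep everything cool and ship overnight early in the week. If no plants remain, send used plugs with their roots.

Culturing can take a week or two, so prepare now. Scrub tanks, pumps and lines before bleaching, then rinse well. Hold the solution at 18–20 °C with vigorous aeration, and once roots reach it, keep the level 2 to 3 cm below the plugs so the crowns dry. Remove wilting plants immediately.

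If you cannot cool the tanks, harvest early as baby leaf, or grow lettuce, which usually copes better at those temperatures.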